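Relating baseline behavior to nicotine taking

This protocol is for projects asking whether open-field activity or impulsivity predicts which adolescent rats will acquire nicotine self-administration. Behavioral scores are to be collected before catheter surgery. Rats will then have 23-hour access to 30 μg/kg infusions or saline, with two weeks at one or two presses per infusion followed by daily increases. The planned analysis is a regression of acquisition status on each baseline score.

Acquisition status depends on when it is scored. Some adolescent rats take considerable nicotine without preferring the active lever, then discriminate during escalation. Dropping them groups heavy takers with rats that barely take any.

Why the delay? Indiscriminate pressing may earn enough while nicotine is cheap, or extra sessions may just offer more practice and chances to pass. The steps are the same either way.

1. Fix a substantial-intake cutoff and an escalation scoring window beforehand, so results cannot steer them. Start from the saline limit below, adjusting for your preparation.
2. Score the latest three consecutive low-requirement sessions. Require an average active-to-inactive ratio of at least 2:1 and mean infusions above the saline mean's upper 95% confidence limit, to capture both preference and intake.
3. Advance passers and high-intake rats failing only the ratio, because removed animals cannot show later discrimination. Those reaching 2:1 are late acquirers.
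4. Run the regression with late acquirers as failures, then as acquirers. The second isn't necessarily truer, since only failures get another chance.
5. Analyze intake across all rats, which needs no classification, and report it beside both counts and regressions.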